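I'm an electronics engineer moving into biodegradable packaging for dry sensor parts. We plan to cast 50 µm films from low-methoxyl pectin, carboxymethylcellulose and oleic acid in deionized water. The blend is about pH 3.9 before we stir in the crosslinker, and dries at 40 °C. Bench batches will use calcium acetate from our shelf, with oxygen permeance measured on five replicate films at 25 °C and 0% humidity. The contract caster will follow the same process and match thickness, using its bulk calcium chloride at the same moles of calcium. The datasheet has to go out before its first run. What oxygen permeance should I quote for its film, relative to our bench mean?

Equal moles of calcium and equal thickness make it tempting to quote the bench mean, so the question is whether the other half of the salt matters. Calcium chloride attracts water, which could plasticize the film, but that should matter little once it is properly conditioned at 0% humidity. Differences in salt hydration are covered if the moles really are matched.

The pH is harder to dismiss. At 3.9 you are near the pKa values of the carboxyl groups on both polymers, so a substantial fraction is protonated, and calcium binds mainly to the ionized ones. Acetate is a weak base. It takes up protons, raises the pH and frees more binding sites, and some of the resulting acetic acid leaves during drying. Chloride does none of this. Protons displaced by calcium stay in the blend, so the pH tends to fall, and the chloride remains in the film, where it can crystallize with sodium from the carboxymethylcellulose.

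The caster would thus be making a different material, probably with less complete calcium crosslinking and possibly with salt crystals or differently dispersed oleic acid. Dry polysaccharide films are very good oxygen barriers, so small changes in packing or defects can move the permeance considerably. Your five replicates measure only the scatter of the acetate formulation.

I expect the chloride film to be more permeable, but results on this counter-ion effect differ between labs, so I am only moderately sure of that direction and cannot defend a multiplier. I am much surer that the bench mean is unsafe to transfer. Before the datasheet goes out, cast five bench films with the caster's calcium chloride, measure them under the same conditions, and quote that result with its spread, marked provisional until the first production run. If there is no time for that, list the production permeance as still to be determined.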